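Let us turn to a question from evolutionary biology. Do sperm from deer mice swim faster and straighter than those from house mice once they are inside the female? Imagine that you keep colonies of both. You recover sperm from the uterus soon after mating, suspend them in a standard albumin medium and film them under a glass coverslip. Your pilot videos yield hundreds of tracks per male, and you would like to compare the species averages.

Those averages describe swimming only if the cells are free to swim. In house mice, something like three quarters of newly ejaculated sperm catch on glass by their heads, albumin notwithstanding. The tails carry on, and the computer may log them as very slow swimmers. With a fraction f held for the whole track, average straight-line velocity is roughly the true value multiplied by (1 − f). Do deer mouse sperm behave likewise? We cannot assume either answer, and unequal sticking could give you a false species difference.

You might propose filtering the tracks, but the remaining cells could be unusual. You might propose waiting, but many house mouse sperm stay attached through hours of capacitation, and the ones that pull away are hyperactivated. So you change the surface.

First, dip clean, warmed slides and coverslips into molten agarose, 0.5–1% in water, then drain and dry them. Put the coated sides face to face, about 100 µm apart. Wet the chamber with medium at 37°C and drain the surplus before loading.

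Next comes the step I most want you to remember. This coating is a reasonable guess until you test it on fresh ejaculated sperm from each species. Epididymal house mouse sperm would tell you nothing, since they scarcely adhere to begin with. Share each sample between coated and plain chambers, and tally motile cells as free, sometimes attached or always attached. A head that stays put while the tail lashes is attached. You are aiming for about 10% attachment or less with undiminished beating. If you miss, look for bare patches or move to poly-HEMA.

Finally, keep the interval from mating through collection to filming brief and constant. Take speed and linearity from tracks that never attach, and give the attached share for every male. Should that share differ between species, see whether restoring the excluded tracks changes your answer.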